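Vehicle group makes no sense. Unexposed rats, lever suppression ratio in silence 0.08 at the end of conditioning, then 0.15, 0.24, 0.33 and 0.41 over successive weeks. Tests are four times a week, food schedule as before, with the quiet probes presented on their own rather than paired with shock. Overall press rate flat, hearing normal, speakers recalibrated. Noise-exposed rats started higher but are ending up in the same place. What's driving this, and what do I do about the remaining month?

This looks like extinction. Four times a week, the rats learn that silence no longer predicts shock, so their ratio climbs toward 0.5, meaning no suppression. Steady pressing and normal hearing argue against motivation or deafness. Both groups are approaching the same ceiling, so their convergence doesn't show that tinnitus has resolved.

Pause the probes and check the shocker output. Then give a few vehicle rats two or three sessions with the original silence and shock pairings. A quick return toward 0.1 supports extinction and shows that the task is recoverable.

If it is, I'd recondition all groups identically until vehicle ratios are below 0.2, then keep mild, intermittent shock throughout weekly testing. Use the lowest effective current, on no more than half the silent periods, with a fixed session cap. Exposed rats could learn that their tinnitus predicts shock, but in lick suppression, limited punishment can hold controls steady without erasing the difference. That is less certain for lever pressing or after extinction, so check that vehicles stay flat and the groups separate again. Treat this as a separate phase, since tinnitus may now appear as stronger suppression.

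If you can't restore shock, rest the rats from probes for two or three weeks while maintaining lever pressing, and run one short final test. Expect only partial recovery of suppression, and analyze the first few probes against concurrent vehicles.

Either way, rest your conclusions on the earliest tests and compare extinction curves by cumulative probe count. Next cohort, keep the same capped schedule from final training onward, or use an established reinforced lever design such as Bauer and Brozoski's. Reserve shock-free testing for two or three widely spaced sessions.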